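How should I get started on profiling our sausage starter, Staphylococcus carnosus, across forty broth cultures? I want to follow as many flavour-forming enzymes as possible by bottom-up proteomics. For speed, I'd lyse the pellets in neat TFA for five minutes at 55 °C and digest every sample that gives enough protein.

Let peptide identifications choose your lysis. TFA can sharply reduce coverage in a staphylococcus even when killing and protein yield look fine, so your starter deserves a pilot.

Divide one culture between TFA and bead-beating in unheated, buffered 8 M urea, preferably in triplicate. Digest, then analyse equal peptide loads using the same instrument settings, with match-between-runs disabled. Similar peptide counts mean you can use TFA for all forty. If TFA falls clearly short, or you cannot fit in the pilot, bead-beat the series.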